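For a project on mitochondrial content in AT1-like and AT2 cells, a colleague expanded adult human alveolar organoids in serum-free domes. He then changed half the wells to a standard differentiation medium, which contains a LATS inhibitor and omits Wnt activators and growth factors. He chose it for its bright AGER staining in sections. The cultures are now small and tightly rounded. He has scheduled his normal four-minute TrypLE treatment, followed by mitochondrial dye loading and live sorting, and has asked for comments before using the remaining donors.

Picking the medium with the brightest markers is common practice, but a stained section cannot tell him whether cells will reach the sorter alive. Under withdrawal plus LATS inhibition, adult organoids may become unhealthy and very hard to take apart, and the small, tight shapes he describes fit that pattern. Four minutes will probably leave clumps. Forcing them apart could produce a dye difference that merely reports damage.

The most useful change is to leave the expansion factors in. Inhibiting LATS is enough to produce strongly AGER-positive cells in organoids that continue to grow. For the remaining donors, I recommend this sequence.

1. Give the cultures roughly ten days to establish.
2. Add the inhibitor to the whole expansion recipe, with CHIR99021, growth factors and routine inhibitors all present. Begin with 10 µM TRULI, treating that dose as provisional.
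3. Refresh it every two to three days over one week. Darker, denser organoids are normal.
4. Disrupt the domes in TrypLE, about 1 mL for each well of a six-well plate, and incubate at 37°C.
5. Pipette and check under the microscope every four minutes, finishing when the majority of cells are single. Untreated wells take two to four minutes, but treated wells can take thirty even in this medium.
6. Stop with 10 mL of cold wash medium and spin for five minutes at 400 × g. Wash away any leftover matrix.
7. Identify the AGER-positive fraction, as AT2 cells will also be present. Rewarm before loading any potential-sensitive dye, and verify that an uncoupler shifts its signal.

The case for this change rests on appearance, growth and handling, without a measured viability gain. He should optimise live AGER-positive singlets per dome on spare material, especially if his medium uses EGF instead of heregulin-1, and compare the suspension with intact organoids stained for AGER and SFTPC. His report should call the recovered cells mostly transitional.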